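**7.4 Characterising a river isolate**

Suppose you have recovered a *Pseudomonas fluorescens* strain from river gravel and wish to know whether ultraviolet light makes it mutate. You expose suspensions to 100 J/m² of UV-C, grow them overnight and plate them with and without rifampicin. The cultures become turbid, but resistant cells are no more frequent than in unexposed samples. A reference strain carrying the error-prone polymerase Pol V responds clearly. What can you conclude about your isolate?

So far, the result is inconclusive, and it is poor evidence that Pol V is absent. A pseudomonad that appears inert at 100 J/m² may show induction of severalfold to tens of times at a gentler exposure. The likely reason is that heavy irradiation kills prospective mutants, after which the few survivors restore turbidity. Even strains with several Pol V operons can be UV-sensitive. Your reference may simply be hardier, and extra replicates would reproduce the bias.

Distribute independent mid-exponential cultures over 0, 2, 5, 10, 20 and 100 J/m², matching medium, cell density and liquid depth. Treat Pol V-positive and Pol V-negative controls likewise. Plate at once for survival, regrow overnight in the dark, and divide resistant by viable counts. For each dose, divide the median of these frequencies by the unexposed median, and apply a rank test corrected for multiple comparisons.

Few strains underpin this range, so let your own counts guide you: add smaller doses if the lowest is the most effective or still very lethal. Accept a negative only when well-tolerated low doses also show nothing.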